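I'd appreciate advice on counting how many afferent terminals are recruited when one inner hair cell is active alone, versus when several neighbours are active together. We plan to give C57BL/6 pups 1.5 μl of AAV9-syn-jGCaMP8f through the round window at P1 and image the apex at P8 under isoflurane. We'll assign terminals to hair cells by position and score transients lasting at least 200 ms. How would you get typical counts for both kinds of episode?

The usual shortcut is to inject the sensor and count whatever lights up, but this preparation yields roughly ten times fewer detected transients than transgenic GCaMP6. Take that as a ballpark, given that different mouse lines are involved. Every missed response would lower your recruitment count, and a coordinated episode could look isolated if responses at neighbouring cells went unseen. Poor expression masking small signals is the front-running explanation, but it hasn't been demonstrated.

Here is what I would do.

1. Change the animals, which matters most. Use floxed GCaMP6f crossed with NeuroD1-Cre, or Snap25-GCaMP6s, and keep to one line.

2. Record apical fields at P8 for at least five minutes, holding anaesthesia and acquisition settings constant.

3. Define isolated and coordinated episodes beforehand. Count responding terminals per hair cell in each episode and summarise by pup. Call this detected recruitment, because nobody knows what share of true events these reporters catch.

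4. If you still hope to use viral counts, plot each injected terminal's event rate against its resting fluorescence and noise. Low rates in dim or noisy terminals would suggest missed responses.

5. Then image a few injected and transgenic pups at the same age and settings. Score both with and without your 200 ms rule, since that rule and filtering might remove brief jGCaMP8f signals.

6. If the rates agree and any extra events stand well clear of noise, that supports using the virus with that analysis. If the deficit lies only in dim terminals, work on stronger labelling. If bright terminals share it, run injection and strain controls, as either factor might depress real activity.

Your viral stock is suitable for testing whether a mutation all but silences the terminals relative to identically injected controls. For typical recruitment counts, set up the transgenic cross.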